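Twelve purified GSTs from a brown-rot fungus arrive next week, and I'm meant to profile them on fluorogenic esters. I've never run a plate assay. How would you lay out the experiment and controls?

I'd run one ester per plate, screen all twelve enzymes at one concentration with and without glutathione (GSH), then do kinetics on the positives. The key control is ester plus GSH without enzyme, because GSH cleaves these esters by itself.

1. Practise this week with blanks and standards in black 96-well plates. For methylumbelliferyl acetate, use about 360 nm excitation and 450 nm emission. For fluorescein esters, use 485 and 520 nm. Fix the gain so the top standard is comfortably on scale.
2. Start with 200 µL containing 50 mM phosphate at pH 7, 1 mM fresh GSH and 2 µM enzyme at 25 °C. Use 100 µM methylumbelliferyl acetate or 10 µM fluorescein ester, with 1% DMSO throughout. Keep stocks in dry DMSO and dilute just before use, since they hydrolyse in water.
3. Give each enzyme a column. Rows A to C get the full reaction, D and E omit GSH, and F omits the ester to show background fluorescence. Score D and E as assays in their own right. Fungal class A GSTs can slowly cleave methylumbelliferyl acetate without GSH, and adding it speeds some up but suppresses others. Other classes or esters may need GSH.
4. Use row G for enzyme-free blanks, six with GSH and six without, matching the protein storage buffer. Use row H for duplicate standards of the free fluorophore, such as 0, 0.5, 1, 2, 5 and 10 µM methylumbelliferone.
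5. Start the reactions by adding ester with a multichannel pipette, mix without making bubbles, and read every minute for an hour. Porcine liver esterase on your practice plate will confirm that each substrate works.
6. Fit the early linear slope, subtract the matching blank, and convert to product per second per enzyme using the standards. Believe a hit if it clearly exceeds the blank scatter in either condition and doubles with twice the enzyme. Contaminating esterase can also do this, so for GSH-free hits, test a mock purification and check that product exceeds the enzyme concentration.
7. Repeat hits on another day, then run eight substrate concentrations with and without GSH, each with its own blank.

Dilute any enzyme that consumes over 10% of the substrate during your fit. Retest negatives at 5 µM, at pH 8 and with CDNB, since perfectly good GSTs may ignore esters.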